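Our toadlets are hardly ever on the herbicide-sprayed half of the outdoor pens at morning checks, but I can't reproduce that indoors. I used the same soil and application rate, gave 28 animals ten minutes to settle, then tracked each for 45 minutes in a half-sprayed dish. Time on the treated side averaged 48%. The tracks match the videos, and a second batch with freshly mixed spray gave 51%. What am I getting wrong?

Your trials are probably too short. In 45 minutes toadlets are mostly exploring or sitting still, whereas morning checks show where they shelter after a whole night. The likeliest explanations, in order, are:

1. Avoidance takes hours to show. The first hour can give about 50% even for a product that is clearly avoided over a day, and more animals won't fix that. Run the dishes for 24 hours, keeping both halves equally damp and using infrared at night. Scoring positions every 15 minutes is enough.
2. Spraying has thinned the vegetation, leaving that half drier, more exposed or poorer in prey. Compare cover and moisture, then put identical damp shelters on both halves.
3. The pen halves differ anyway in shade or drainage. Randomise the sprayed side in fresh pens.

Start with the 24-hour test, including water-only controls. Plot occupancy by hour and extend the run if it's still drifting. If avoidance appears, your trials were too short or at the wrong time of day. If not, offer soil from the two pen halves at matched moisture, again for a full day. Avoidance then suggests weathered residues, while another 50% points to habitat.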